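A dark clump of nuclei can be all that remains of cells fused by a fluorescent reporter virus. They glowed earlier, but lost the signal as they died. Counting only glowing cells therefore omits the worst infections.

Neutrophils slip out of a count more quietly. Isolation makes them release an enzyme by which some blood analysers recognise them, and weakly stained ones are labelled monocytes. In each case, what the cells undergo removes the evidence of their identity.

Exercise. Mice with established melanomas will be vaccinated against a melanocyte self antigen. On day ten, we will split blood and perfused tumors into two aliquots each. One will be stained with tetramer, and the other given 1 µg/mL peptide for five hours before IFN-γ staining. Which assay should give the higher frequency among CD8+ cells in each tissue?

Solution. Tetramer binding is the identifying signal here, and cells that fail to show it join the nonspecific population, much as neutrophils join the monocytes. We should thus suspect an undercount in tumors, and an exaggerated impression of function. Analogy cannot tell us which assay loses more cells, since IFN-γ production suffers too. The evidence from this model, though narrow, says to expect rough agreement in blood and a higher IFN-γ count in tumors. Low receptor density or affinity probably defeats staining while still permitting a response to abundant peptide.

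Consequently, never treat these producers as a subset of a tetramer-defined total. Subtract background, retain CD3-low and CD8-low responders, and plot the frequencies side by side. Look for dysfunction separately, as reduced sensitivity across tenfold peptide dilutions, dimmer IFN-γ and less CD107a exposure than in spleen.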